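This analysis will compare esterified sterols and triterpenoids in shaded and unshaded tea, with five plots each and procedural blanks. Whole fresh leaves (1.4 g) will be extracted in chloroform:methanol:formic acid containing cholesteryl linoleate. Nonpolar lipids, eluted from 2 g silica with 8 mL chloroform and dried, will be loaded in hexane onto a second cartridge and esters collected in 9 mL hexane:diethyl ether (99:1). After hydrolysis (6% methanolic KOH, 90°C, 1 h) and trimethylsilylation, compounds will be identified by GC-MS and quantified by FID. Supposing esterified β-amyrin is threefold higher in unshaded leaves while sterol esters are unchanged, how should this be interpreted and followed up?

A threefold difference that is consistent across plots will be read as a selective increase in esterified β-amyrin in unshaded leaves, at the level of the whole leaf. The first follow-up will be to find where in the leaf it accumulates.

The chemistry supports that reading. Free β-amyrin would be counted as ester if it reached the hydrolysis step, but free triterpene alcohols and sterols are retained on silica in 99:1 hexane:ether while their fatty acyl esters elute. Cholesteryl linoleate tracks recovery and hydrolysis, and both treatments undergo the same procedure. Unchanged sterol esters also make a general difference in extraction or leaf water content an implausible explanation for a threefold change.

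Location matters for the biological interpretation. Extracting whole leaves dissolves the cuticular wax together with the internal lipids, and triterpenoids and their esters can be substantial components of that wax. Sun exposure commonly alters wax deposition, so the increase could lie in the cuticle, in intracellular lipid droplets, or in both. The total alone will not be taken as evidence of droplet storage.

Matched leaves from the same plots will therefore be dipped briefly in chloroform, and the surface wash and stripped leaves analysed separately, each with internal standard. Wax alkanes will indicate how completely the surface was removed. Amounts will be expressed per leaf area and per dry mass, with the plot as the replicate. An excess in the wash would indicate cuticular deposition, whereas an excess remaining in well-stripped leaves would justify isolating droplets.

Free β-amyrin will also be measured. A rise in both forms would suggest greater overall production, while a rise in esters at the expense of the free form would suggest increased esterification.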